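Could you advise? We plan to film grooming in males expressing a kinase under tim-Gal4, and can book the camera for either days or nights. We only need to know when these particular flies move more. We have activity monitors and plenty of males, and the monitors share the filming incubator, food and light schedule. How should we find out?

One might fear that monitor results won't transfer to filming conditions, but your shared incubator, food and lighting largely settle that.

Your flies do carry an added burden, and a burden can change behaviour whatever its identity. With tim-Gal4, even unrelated proteins can shift day/night activity while period and rhythm strength remain normal. Anyone crediting a shift to the kinase would therefore need unrelated proteins for comparison.

You, however, are assigning no cause. The shift may well occur, but it will be equally present in the flies you film, so it belongs in your answer. Simply record about 32 of these males for five light-dark days, compare each fly's mean day and night activity, and book the busier phase. No extra crosses are needed.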